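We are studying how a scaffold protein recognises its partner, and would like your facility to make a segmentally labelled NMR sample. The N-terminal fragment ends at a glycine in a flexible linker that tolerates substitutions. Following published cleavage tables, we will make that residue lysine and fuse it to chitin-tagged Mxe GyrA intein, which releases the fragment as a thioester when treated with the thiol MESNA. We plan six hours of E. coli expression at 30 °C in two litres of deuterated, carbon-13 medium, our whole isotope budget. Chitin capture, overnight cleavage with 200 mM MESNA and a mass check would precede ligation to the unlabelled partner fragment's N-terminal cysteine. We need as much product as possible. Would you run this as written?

The whole isotope budget rides on one junction, so I need to be clear about what the cleavage tables promise. They generally score how much precursor splits with thiol. I need something more demanding, which is a fragment that stays attached during expression and then survives as a thioester.

The substitution is unlikely to disturb recognition, since the linker tolerates changes. MESNA at 200 mM is ordinary, and the partner has the necessary cysteine. None of that troubles me.

What would give excellent cleavage but little usable product? A very reactive junction could hydrolyse inside the cells during six hours at 30 °C, though labs report mixed results on whether lysine is worse than glycine here. The released fragment would have no chitin tag and would leave in the flow-through, while the intein still loaded the column. That is a real risk, depending on the attached protein, although the tables may offer some reassurance if they also scored cleavage in cells.

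Then there is lysine itself. Its side-chain amine can reach its own thioester carbonyl, expelling MESNA and closing a seven-membered lactam that cannot ligate. The amine is mostly protonated and that ring forms fairly slowly, but it has all night, and excess thiol cannot reopen an amide. On a gel, thioester, lactam and hydrolysed acid would all look like successful cleavage.

Would the mass check save me? The lactam is 142 daltons lighter than the thioester, so it should show, though incomplete deuteration complicates the assignment. But I would learn this after spending the isotopes. Meanwhile, the native glycine has no side chain to cyclise, and I know glycine thioesters ligate especially quickly. Lysine could win on cleavage and still lose on final yield.

I cannot say that these losses will be large, but I am confident they are worth excluding, so I would not run this as written. I would first take small unlabelled cultures of the lysine and glycine constructs through the intended expression, overnight cleavage, mass check and ligation. The labelled medium then goes to whichever gives more ligated protein per litre.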